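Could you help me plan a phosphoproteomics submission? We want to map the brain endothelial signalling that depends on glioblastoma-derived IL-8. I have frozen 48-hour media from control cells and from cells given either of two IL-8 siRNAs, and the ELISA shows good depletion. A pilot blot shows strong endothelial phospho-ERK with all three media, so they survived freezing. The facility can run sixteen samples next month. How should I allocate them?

Settle the dose before using those slots. Strong ERK activation with all three media could mean that residual IL-8 and other factors are saturating the cells. Your expensive comparison might then miss much of what IL-8 does.

First, blot five-minute lysates after treatment with control medium at full strength, 1:5, 1:20, 1:50 and 1:100. Extend the range if necessary. Pick the dilution where phospho-ERK has just left its plateau and remains well above baseline. I would expect to start around 1:20, but potency depends on how you conditioned the medium. Check any other priority readouts separately, since their plateaus may differ.

Lock that dilution, then prepare four independent replicates of four conditions: control, each of the two knockdowns, and one knockdown with recombinant IL-8 restored to the concentration in diluted control medium. Use identical serum-free dilutions, warm them, completely replace the starvation medium, and harvest at five minutes.

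Build your map from sites that change with both siRNAs and recover on add-back. Label it with the dilution, and include the full-strength pilot in your report.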